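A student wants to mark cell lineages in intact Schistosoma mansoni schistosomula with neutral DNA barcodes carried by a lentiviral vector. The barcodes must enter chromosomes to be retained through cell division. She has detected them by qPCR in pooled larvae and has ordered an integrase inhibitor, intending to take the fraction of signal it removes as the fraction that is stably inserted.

What should she do above all else?

She should sequence vector–genome junctions and compare active, DNase-treated vector with a matched dose held at 65°C for two hours. Heating should reduce early and late cDNA to near background at 24–48 hours. That loss, together with authentic junctions, supports insertion.

Why would her subtraction mislead her?

It assumes that the drug works inside the larvae. She should expect roughly equal signals with and without inhibitor, so she could calculate zero insertion despite real integration. AZT and even nevirapine, which requires no activation, can fail likewise. This rests on few compounds, and modest inhibition remains possible. She can explore it by testing her stocks in larvae and mammalian cells side by side.

Which reads should she trust?

She needs the vector end plus at least 30 uniquely mapped host bases at mapping quality 30, with duplicates removed and sites within 250 bases merged. She should report separately those joining the long terminal repeat's terminal CA directly to host DNA, because the remainder may include artifacts.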